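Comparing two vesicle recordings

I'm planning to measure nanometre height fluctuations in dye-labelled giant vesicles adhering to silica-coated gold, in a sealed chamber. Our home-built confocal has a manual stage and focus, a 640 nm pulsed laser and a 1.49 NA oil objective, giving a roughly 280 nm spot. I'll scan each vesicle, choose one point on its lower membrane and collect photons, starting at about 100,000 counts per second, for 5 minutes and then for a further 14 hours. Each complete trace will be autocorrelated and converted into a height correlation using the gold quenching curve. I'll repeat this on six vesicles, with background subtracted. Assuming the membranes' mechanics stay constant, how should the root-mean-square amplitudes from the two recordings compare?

The detail that stands out is 14 hours on a manual stage with no focus lock. Your conversion treats every change in brightness as a change in membrane height, so the microscope has to hold still for the whole trace.

As a rough estimate, an unstabilised oil-immersion system drifts by hundreds of nanometres to a few micrometres an hour as the temperature changes and the mechanics relax. Your detection volume is less than a micrometre deep. Over 5 minutes, a settled instrument may move a few tens of nanometres, which barely changes the signal near best focus. Over 14 hours, it will probably move by the focal depth or more, and sideways drift may carry the spot onto a different patch or off the contact area. Sealing the chamber prevents evaporation but does nothing about this motion.

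Defocus leaves the distance between membrane and gold unchanged, but it reduces the collected light. If the quenching curve gives a few percent per nanometre, real fluctuations of a few nanometres alter the intensity by roughly 10%. Drift can remove most of the signal. Autocorrelating the complete trace counts that slow change as variance, adding a large, long-lived component that the calibration turns into apparent height. Any bleaching adds to it. Background subtraction cannot remove it, and averaging six vesicles will not cancel it, because the added variance is always positive.

The 14-hour recording will therefore very probably give a larger rms amplitude, possibly several times larger, even though the mechanics are unchanged. The 5-minute value is the one to trust, provided its mean count rate is steady. To follow the membranes overnight, use a focus lock or refocus and recentre regularly, then analyse stable windows of a few minutes, each normalised to its own mean. Those windows should agree with the short recording.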